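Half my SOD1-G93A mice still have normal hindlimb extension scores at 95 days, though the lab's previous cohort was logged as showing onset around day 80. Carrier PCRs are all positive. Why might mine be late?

My best bet is that you and the previous scorer are calling onset differently. Tremor or slightly reduced splay can appear well before an obvious extension defect, so normal scores in half the mice at 95 days are plausible. Find out what the day 80 entry meant and whether it was the first mouse or the median. Then film 10 second tail suspensions and have a colleague, ideally the previous scorer, grade them blind.

Next, compare sex and background. Females tend to be later, and high-copy mice reach endpoint at around 130 days on B6SJL but nearer 155 to 160 on C57BL/6J. A few generations of crossing to B6 can therefore delay a colony's disease.

The most important cause to exclude is loss of transgene copies. The array occasionally shrinks during transmission, delaying disease while the carrier PCR stays positive. Run qPCR for human SOD1 against a reference gene such as Apob, in triplicate, on your mice and their sires. Include archived DNA from the earlier cohort or a verified high-copy control. A reproducible rise of half a cycle in delta Ct suggests about 30% fewer copies.

The quickest clue is to sort your scores by sire, litter and sex today. Late mice clustering in one family suggest copy loss or background, mostly females suggests sex, and an even scatter favors scoring or ordinary variation. If they all share one sire, you will need the qPCR to tell.

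Meanwhile, weigh and score twice weekly, and add grip strength or wire hang alongside non-carrier littermates. Age at peak weight gives you an onset measure that depends much less on the observer. If copy number is intact, carry on with this cohort's own baseline. If it has dropped, analyze those mice separately and replace their sire with a verified male or fresh stock. Freeze an ear punch from every breeder so that future drift is easy to trace.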